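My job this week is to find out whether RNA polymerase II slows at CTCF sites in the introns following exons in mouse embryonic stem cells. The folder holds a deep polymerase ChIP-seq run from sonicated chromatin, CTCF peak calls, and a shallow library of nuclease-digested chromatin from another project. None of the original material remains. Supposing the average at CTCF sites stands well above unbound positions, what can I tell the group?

I can't tell them much until I know what went into the immunoprecipitation. In mouse cells these sites are over-represented in input, enough to raise averaged polymerase reads two- to threefold. Careful control matching and mappability correction wouldn't fix that, and a quick, shallow IgG run could falsely reassure me.

Could the nuclease library serve as input? No, it is sparse and differently prepared, and the bias may vary with preparation. I need input made by the original sonication protocol at similar depth, ideally alongside a fresh ChIP.

Then I'll plot each library at CTCF sites and at unbound positions in the same transcripts, equally far from splice sites, and compare deduplicated ChIP reads per input read. Matching rises would mean no detectable enrichment beyond input. Flat ChIP over dipping input would suggest false enrichment. Even a true excess of reads could come from the pull-down, so slowing would need a coincident sense-strand GRO-seq peak.

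For now, I'll describe any bump as read accumulation of undetermined origin and request the new libraries.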